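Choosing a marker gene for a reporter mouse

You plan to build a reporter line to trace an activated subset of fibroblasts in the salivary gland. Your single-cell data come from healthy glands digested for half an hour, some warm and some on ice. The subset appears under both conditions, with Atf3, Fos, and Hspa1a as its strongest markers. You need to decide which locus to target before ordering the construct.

Picking the best shared marker could give you a mouse built to trace a state that exists only in the tube. Cells on ice still transcribe some stress genes and add a cold response, so both digestions may have generated the subset. The size of this bias is poorly established, so test your glands before ordering.

1. Repeat both protocols in replicate with 10 mM 4-thiouridine for 30 minutes, away from light. Include unlabeled digests.
2. If possible, label intact animals equally long and homogenize the glands immediately. Markers heavily labeled here too may just have short-lived transcripts.
3. Fix cells in 80% methanol, add 10 mM iodoacetamide overnight at room temperature, quench with DTT, and sequence.
4. Discard molecules bearing two or more T-to-C conversions of base quality 20 or better. Recluster with the original settings, vary the cutoff, and rank markers again.

Postpone the construct if the subset disappears. Otherwise, favor a surviving marker that digestion does not induce. Because some new RNA goes unlabeled, confirm it in sections of promptly fixed gland.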